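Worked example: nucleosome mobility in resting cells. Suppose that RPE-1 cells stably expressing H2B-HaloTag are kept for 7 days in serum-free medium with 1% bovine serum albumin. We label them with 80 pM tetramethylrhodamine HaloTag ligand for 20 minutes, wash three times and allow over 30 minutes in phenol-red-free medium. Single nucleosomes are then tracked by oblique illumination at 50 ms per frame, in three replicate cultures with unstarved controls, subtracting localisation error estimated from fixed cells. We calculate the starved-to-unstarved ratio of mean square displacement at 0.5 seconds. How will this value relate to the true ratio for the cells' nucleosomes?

After seven days without serum, an RPE-1 cell is quiescent. It then experiences about an hour of labelling, washing and settling. Serum in those solutions would restart growth signalling within minutes, but none is specified, and medium changes alone will not drive cell-cycle re-entry. With each culture kept in its own serum condition, warm and buffered, the cell is measured in the intended state.

The ligand might conceivably favour open chromatin, making the labelled nucleosomes unrepresentative after starvation. That would require compact regions to exclude it substantially, and to a different degree in the two conditions. However, it is a molecule of roughly a nanometre, crossing the nucleus in seconds or less, and even much larger proteins penetrate heterochromatin. At 80 pM, labelling is sparse because dye is scarce, and it has 20 minutes to sample tags throughout the nucleus. Appreciable bias is unlikely.

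Localisation error could pull the ratio towards one, but its roughly constant contribution is subtracted. Any remaining mismatch between fixed and live cells should be small beside displacements of roughly 100–150 nm at 0.5 seconds.

The measured ratio should therefore closely match the true starved-to-unstarved ratio, with no substantial systematic shift. The starved cells should simply remain serum-free through labelling and imaging.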